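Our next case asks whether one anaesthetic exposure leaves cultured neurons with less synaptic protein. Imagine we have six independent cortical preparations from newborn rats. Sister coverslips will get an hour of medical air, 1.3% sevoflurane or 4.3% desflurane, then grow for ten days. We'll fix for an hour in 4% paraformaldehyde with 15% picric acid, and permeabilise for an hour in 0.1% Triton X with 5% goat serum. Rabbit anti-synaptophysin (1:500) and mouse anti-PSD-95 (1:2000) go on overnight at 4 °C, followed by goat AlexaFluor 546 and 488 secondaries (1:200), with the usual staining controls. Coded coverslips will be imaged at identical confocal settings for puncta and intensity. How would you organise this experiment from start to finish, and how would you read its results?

Let's follow a neuron out of the incubator. Under dry medical air, its medium cools, evaporates and loses carbon dioxide, so bicarbonate medium could approach pH 8 within the hour. Every arm shares that stress, but we can easily avoid it with warm, humidified gas and either 5% carbon dioxide or HEPES buffering.

The anaesthetic reaches our neuron within minutes through shallow medium and leaves soon after removal. Ten days later, we are measuring a lasting consequence, as intended. If vulnerable neighbours have died, however, fewer puncta could simply mean fewer cells, so we count neurons too.

Finally, an hour of fixation may mask some PSD-95. That should affect all arms alike and matters only if control puncta are barely detectable.

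So we randomise sisters within each preparation, expose them at one culture age with monitored gas concentrations, and return them to conditioned medium. After ten days, we stain together and image without saturation, measuring each marker's intensity, puncta per dendrite length and colocalisation. We compare each anaesthetic with its paired air control, using six preparations as our sample size. Lower intensity and density with preserved neurons indicate less synaptic protein, fewer colocalised puncta suggest fewer synapses, and unchanged values argue against a lasting loss at these doses.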